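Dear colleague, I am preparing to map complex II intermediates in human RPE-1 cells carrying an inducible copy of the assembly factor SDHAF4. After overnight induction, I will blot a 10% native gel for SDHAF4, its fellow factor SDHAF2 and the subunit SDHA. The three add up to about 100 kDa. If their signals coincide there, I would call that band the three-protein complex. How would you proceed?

Hold off on that name. With purified human proteins on 10% native gels, that complex runs around 150 kDa, while SDHA–SDHAF2 and an SDHAF4 oligomer share the 100 kDa position. Findings vary by lab, so check yours.

Run each purified protein, SDHAF4 dilutions and verified complexes alongside your extract, keeping everything cold, and probe entire lanes for all three. If free SDHAF4 overlaps your band, remove SDHA while holding SDHAF4 levels steady. Any surviving signal probably isn't from your complex. Finally, co-immunoprecipitate, and name the band only if binding and position agree.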